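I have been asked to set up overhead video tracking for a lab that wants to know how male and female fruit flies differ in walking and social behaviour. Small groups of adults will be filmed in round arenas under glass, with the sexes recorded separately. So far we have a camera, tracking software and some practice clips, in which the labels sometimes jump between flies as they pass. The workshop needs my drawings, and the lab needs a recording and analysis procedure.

First, I will specify 3 mm of internal height for both sexes. A lower lid would reduce overlaps, but flies that can still walk may already be walking differently. At 2 mm, expect less straight paths, more central movement and fewer partners. Female locomotion shifts roughly one and a half times as much as male locomotion, probably because females are bigger, so identical arenas can create a sex difference. I cannot assume 2.5 mm is harmless either.

The jumping labels can be handled in analysis. I will keep one sex, genotype and treatment per arena, average each metric over its flies, and count each video once. Swaps mostly redistribute values within that average. I will confirm this by correcting a few videos by hand. Mixed groups or questions about individuals would need correction throughout.

I will report edge and centre separately, since whole-arena averages can hide central changes. The boundary goes where the occupancy peak beside the wall ends, about 3 mm inward in a 37 mm arena.

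Every arena gets the same number of flies, because encounters increase turning. It also gets even visible light, because dim red light fragments walking and reduces interactions.

If we need another height or have unusually large flies, I will pilot each sex at two heights with independent replicates. For each metric, d = (mean at lower height − mean at greater height) / the larger standard deviation. I will regress female d on male d across metrics, separately for locomotion and social behaviour. A slope far from one suggests unequal sensitivity. Both sexes could be affected, so I will also inspect d itself, especially for straightness and central movement, reading 0.2 as small and 0.8 as large.

The evidence for 3 mm is narrow and does not show that it is free of confinement effects. The same pilot would let me check, although taller arenas may add parallax error.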